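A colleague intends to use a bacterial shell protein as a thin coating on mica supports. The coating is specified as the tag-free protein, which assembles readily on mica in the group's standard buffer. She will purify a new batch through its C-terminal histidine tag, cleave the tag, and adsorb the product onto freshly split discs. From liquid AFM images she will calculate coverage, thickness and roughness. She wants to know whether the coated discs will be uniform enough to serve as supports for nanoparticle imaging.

The plan is sound. The step that deserves a second look is cleavage, because it can change both the cost and the outcome of imaging a shell protein. Synechocystis CcmK1 with a cationic C-terminal tag makes dished mosaics from very little material. Once cleaved, it needs magnesium and something like eight times the load, and makes flat sheets. That matters when untagged protein assembles poorly, or when a shape on mica is meant to stand for the shape in a cell.

Neither circumstance applies to her. Her protein assembles without a tag, and its layer on mica is the product being assessed. Any influence of the surface on that layer is part of what she needs to measure. Keeping the tag would mean testing a different coating from the one she will use.

She can follow the usual sequence.

1. Digest the protein, then separate it from the protease, free tag and uncut material. Confirm the product by intact mass.
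2. Exchange it into the standard buffer and measure its concentration.
3. Coat several fresh discs using the load and incubation time intended for the finished supports, then rinse gently without letting them dry.
4. Scan under buffer at low force, sampling widely separated fields on every disc. Include a buffer-only disc to establish background roughness.
5. Level the images and calculate coverage as coated area divided by total area. Take thickness from steps down to exposed mica, and calculate root-mean-square roughness over coated regions at a fixed scan size.
6. Summarize the values by disc and compare them with acceptance limits chosen beforehand for the size of her nanoparticles.

The results will describe the untagged coating on mica, which is all that her decision requires. She should proceed with cleavage and direct adsorption as written.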